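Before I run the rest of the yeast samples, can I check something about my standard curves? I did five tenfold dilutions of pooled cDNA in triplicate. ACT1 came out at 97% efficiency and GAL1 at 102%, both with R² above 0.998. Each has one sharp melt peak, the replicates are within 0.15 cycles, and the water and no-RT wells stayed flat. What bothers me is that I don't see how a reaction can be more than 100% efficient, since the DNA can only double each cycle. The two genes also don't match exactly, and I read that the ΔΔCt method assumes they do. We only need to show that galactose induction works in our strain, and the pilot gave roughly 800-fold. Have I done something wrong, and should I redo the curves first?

You've done nothing wrong, and there's no need to redo the curves. DNA can indeed only double, but efficiency is estimated from a fitted slope, so tiny pipetting errors put it on either side of 100%. Anything from 90 to 110% is normally accepted.

ΔΔCt only needs approximately equal efficiencies, and 97% and 102% are close enough. The mismatch could modestly shift your fold change, but cannot explain an 800-fold induction.

Run the remaining samples with the same conditions and controls, and report both efficiencies. Just check that uninduced GAL1 falls within your curve's Ct range, since it is barely expressed in glucose. If it comes up later than your last standard, report the induction as a lower bound.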